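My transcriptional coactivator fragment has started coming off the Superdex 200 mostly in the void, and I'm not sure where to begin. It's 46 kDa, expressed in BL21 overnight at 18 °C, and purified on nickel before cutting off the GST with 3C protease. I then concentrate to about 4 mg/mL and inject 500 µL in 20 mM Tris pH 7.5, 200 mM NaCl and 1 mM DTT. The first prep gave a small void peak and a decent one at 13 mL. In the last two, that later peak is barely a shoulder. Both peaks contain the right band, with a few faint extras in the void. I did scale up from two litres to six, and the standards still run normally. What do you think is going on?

My best bet is that scaling up is causing aggregation before the column. Three times the protein probably means a more concentrated nickel eluate and digest, and longer in the concentrator, just as the fragment loses the GST that helps keep it soluble.

Next I'd suspect lysis. A denser lysate can carry more nucleic acid through, and longer sonication can heat it. Poorer aeration in fuller flasks is a third possibility, and those faint extras could be chaperones bound to misfolded protein.

Check the void's A260/A280 first. Around 0.6 means protein, while 0.8 or more suggests nucleic acid, although scattering can inflate it. Then inject small samples before cleavage, after cleavage and after concentrating to see where the void appears.

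For the next prep, scale the lysis buffer and resin with the pellet, keep the original volume per flask, and sonicate in short bursts on ice. Add nuclease and a 1 M NaCl wash if the ratio is high. Remove imidazole promptly, cleave at 1 mg/mL or less, and try 300 to 500 mM NaCl with 5% glycerol and fresh reductant. Concentrate in short spins, mixing between them, or do several dilute injections.

If you need protein soon, process the cells as separate two litre batches. Keep the void out of your pool, even though it has the right band.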